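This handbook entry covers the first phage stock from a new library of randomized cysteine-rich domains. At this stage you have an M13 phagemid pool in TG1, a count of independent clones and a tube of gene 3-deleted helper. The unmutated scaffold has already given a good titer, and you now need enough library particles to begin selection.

1. Produce phage by electroporating purified library plasmids into F-negative cells already carrying the helper genome. Superinfecting TG1 can give several logs less than the parent did, possibly because harmful variants reinfect producers through F pili.
2. Collect three transformants per clone, because this retains about 95% of an even pool.
3. Reserve TG1 for cloning, titering and recovering selected phage. The last two require pili.
4. Superinfect a small library sample too, because evidence for this problem is limited. If it yields well, superinfection remains suitable.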